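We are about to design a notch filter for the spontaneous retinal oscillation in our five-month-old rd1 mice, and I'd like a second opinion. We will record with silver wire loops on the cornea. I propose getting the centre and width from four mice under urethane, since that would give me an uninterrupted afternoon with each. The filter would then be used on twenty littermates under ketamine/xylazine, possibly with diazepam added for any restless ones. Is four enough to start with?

Start with four, but give them ketamine/xylazine, exactly as you will the other twenty. Urethane puts the adult rd1 corneal peak near 7-8 Hz with a width of about 1 Hz. Ketamine/xylazine puts it at roughly 10-15 Hz with a width of 5 Hz. More urethane animals would only give you a more precise notch in the wrong place.

Inject ketamine at 87.5 mg/kg and xylazine at 10 mg/kg intraperitoneally. You will have about an hour, with no need to ventilate. Manage light anaesthesia with 10% ketamine top-ups and drop the diazepam, which shrinks and narrows this peak. Calibrate at five months too, because the centre rises with age.

In darkness, collect five-second epochs and average their spectra. Fit log power as a background plus Gaussian peaks. I would begin with a tunable notch at the median centre, broad enough to span all four animals' peaks. That is only a starting design, so look for leftover oscillation in the filtered traces and widen it as needed. Once they are clean, run the twenty.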